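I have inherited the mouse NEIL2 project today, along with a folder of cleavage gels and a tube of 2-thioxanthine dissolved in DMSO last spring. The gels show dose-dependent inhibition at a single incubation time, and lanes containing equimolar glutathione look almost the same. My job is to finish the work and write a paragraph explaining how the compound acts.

Gels like these can arise when a thione turns partly into its disulfide in DMSO, and that disulfide attacks zinc-bound cysteines. Damage accumulates, so even if glutathione halves the rate, both lanes may end up looking dead. NEIL2 has a zinc finger, and pure 2-thioxanthine leaves its relative Fpg active at 400 µM. I therefore need to know what is in this tube.

LC-MS comes first, followed by gels comparing the old stock with fresh reduced compound made without DMSO.

Then I need rates. I'll combine 5 µM protein with 100 µM PAR, a zinc dye, in EDTA-free buffer and record absorbance at 500 nm for an hour after dosing. Zinc standards, with and without compound, will convert the signal to zinc per protein for fitting to A(1 − exp(−kt)). Solvent, xanthine and protein-free wells should stay flat. I'll compare no reductant, equimolar glutathione and five TCEP per compound on one plate.

Before writing "oxidation", I want zinc loss to track inactivation, and non-reducing mass spectra to show a disulfide. TCEP rescue alone cannot establish it.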